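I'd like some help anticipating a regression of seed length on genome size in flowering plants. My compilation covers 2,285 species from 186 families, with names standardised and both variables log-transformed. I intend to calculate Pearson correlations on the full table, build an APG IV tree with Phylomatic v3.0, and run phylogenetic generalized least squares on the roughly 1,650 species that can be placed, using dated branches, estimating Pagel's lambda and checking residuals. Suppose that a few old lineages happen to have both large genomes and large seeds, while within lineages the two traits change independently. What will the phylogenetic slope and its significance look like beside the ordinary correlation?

You would expect a positive, probably highly significant Pearson correlation, because it counts every species in those few lineages as independent evidence. The phylogenetic model treats them as a handful of ancient events.

Could losing about 635 unplaced species upset that comparison? To create a phylogenetic slope, placement would have to favour particular combinations of seed and genome size among close relatives, whereas it mostly depends on taxonomic coverage. Losing whole families would cost some precision, but the traits would still change independently in those remaining.

So the expectation holds. Lambda should be high, and the phylogenetic slope should be near zero and probably nonsignificant, showing that the ordinary correlation reflects shared ancestry.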